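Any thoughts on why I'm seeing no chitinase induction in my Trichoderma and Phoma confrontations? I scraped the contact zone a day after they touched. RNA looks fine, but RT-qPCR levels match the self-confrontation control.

My best bet is the medium, if you're using PDA or anything else rich in glucose. Glucose represses several Trichoderma chitinases, including ech42 (chit42), and can mask the response to a host. Repeat on minimal medium with about 0.1 to 0.3% glucose, or on well-diluted PDA, covered with cellophane for clean harvesting.

Timing and sampling come next. Induction can be brief and confined to the hyphae at the front, so one scrape at 24 hours may miss it or dilute it with older mycelium. Take a strip about 3 to 5 mm wide just before contact, at contact, and roughly 6, 24 and 48 hours later, with three replicates each, and freeze it immediately. Look at the raw Cq values too. If chitinase is already high in both treatments, your self-confrontation may be starving and inducing it, so add a growing margin from a lone colony as a second baseline.

You could also be following the wrong gene, since Trichoderma has around twenty or more chitinases and they respond differently to different hosts. Try ech42, chit33 and nag1, plus the protease gene prb1 as an independent marker of mycoparasitism.

Before setting up plates, test your reference primers on Phoma-only cDNA. If they amplify it, Phoma RNA in the contact zone inflates the reference signal and hides induction. Trichoderma-specific primers would fix that and could rescue your existing samples. Include a no-RT control, because genomic DNA can also flatten differences.

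The most useful positive control is washed Trichoderma mycelium transferred to 1% colloidal chitin or 2% glucose for about 24 hours. No difference there points to the assay or gene choice, whereas strong induction points back to your confrontation conditions. If the time course stays flat on lean medium, check microscopically for coiling or damaged Phoma hyphae and try a known host such as Rhizoctonia solani. Your strain may not parasitise this Phoma, or may rely mainly on antibiosis.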